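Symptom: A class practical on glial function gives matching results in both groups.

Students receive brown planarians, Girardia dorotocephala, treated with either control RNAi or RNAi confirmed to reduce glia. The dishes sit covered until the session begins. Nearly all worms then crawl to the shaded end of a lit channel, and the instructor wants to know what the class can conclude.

Undisturbed worms may conceal a weakness that appears after sustained activity. Treat the first run as a baseline, then keep both groups shaking under direct LED light for about 20 minutes at 50 to 100 rpm. Rerun them immediately for five minutes, recording every animal's position each minute. Have students compare how much each group changed. A larger decline in depleted worms indicates a deficit brought out by stimulation. These settings may not transfer between species, so rehearse beforehand, making sure that the water stays cool and controls still find the shade.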